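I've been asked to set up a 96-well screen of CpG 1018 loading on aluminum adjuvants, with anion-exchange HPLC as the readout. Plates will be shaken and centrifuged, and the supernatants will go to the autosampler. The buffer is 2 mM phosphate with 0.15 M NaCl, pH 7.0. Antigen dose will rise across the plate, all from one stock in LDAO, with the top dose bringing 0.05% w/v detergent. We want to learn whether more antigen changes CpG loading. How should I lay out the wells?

HPLC can separate CpG from protein, but it only measures what remains after the spin. It can't tell me why the rest is gone. That matters because 0.05% LDAO takes CpG 1018 out of this buffer with no aluminum present, and at this pH the wells would still look clear. Worse, my detergent rises with antigen dose, so a detergent effect could pass for an antigen effect.

Giving each dose its own aluminum-free well won't be enough. That well contains LDAO too, and the ratio would bury the loss or be skewed by it. What the layout needs most is CpG that sees no detergent at all.

I'll begin by working out the total LDAO in each column. Since labs disagree in what they find here, my first plate will test our own conditions. It will hold replicate CpG wells without aluminum, some with no LDAO and some at each planned level. After the normal shaking and spin, I'll compare CpG peak areas at 260 nm, with matched blank injections. If LDAO lowers the area by more than the spread among replicates, the screen is affected.

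Next I'll get the detergent as low as the antigen can stand. At 0.004%, 0.6 mg/mL CpG on its own remains fully dissolved through a night at 2–8 °C. With antigen, some may still be lost even at 0.001–0.004%, so I need aluminum-free recovery wells at every antigen dose. Should those come up short, I'll try a few wells with no LDAO and check that the antigen remains soluble.

Where recovery is complete, percent loading is 100 × (1 − peak area with aluminum/peak area without it). The recovery plate goes first, and one column of every later plate is reserved for the detergent-free reference.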